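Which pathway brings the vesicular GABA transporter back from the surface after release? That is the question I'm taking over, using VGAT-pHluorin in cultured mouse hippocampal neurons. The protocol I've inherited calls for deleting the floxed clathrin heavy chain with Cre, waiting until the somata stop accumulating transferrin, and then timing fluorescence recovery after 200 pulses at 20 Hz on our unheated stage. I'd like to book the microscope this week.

The protocol lets transferrin set the imaging day, and never measures clathrin. In hippocampal cultures at room temperature, uptake mostly disappears at around 75% somatic loss, with vesicle retrieval still near normal. Retrieval drops steeply at around 90%. Normal VGAT recovery on that early day wouldn't identify another pathway. Results aren't uniform between labs, and I can't assume this transporter in inhibitory boutons follows suit, so I'll test it.

I'll book daily sessions through about day six to get near 90% loss. Each will cover clathrin in somata and VGAT-positive boutons, transferrin uptake, and recovery scaled to peak fluorescence. Both processes then go on one graph against remaining clathrin.

If recovery stalls, I'll check that wild-type heavy chain restores it, acid quenches the leftover signal, and AP2 and dynamin haven't dropped. A direct role would still need acute inactivation.

A rescued block means I assign VGAT retrieval as clathrin-dependent and image at that depth. Without a block, I record the loss it tolerates and name no pathway.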